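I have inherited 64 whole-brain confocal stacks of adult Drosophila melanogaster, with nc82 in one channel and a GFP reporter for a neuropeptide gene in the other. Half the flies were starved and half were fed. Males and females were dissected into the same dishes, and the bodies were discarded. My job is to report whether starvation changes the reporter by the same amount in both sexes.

That interaction depends on a sex label for every brain. My first thought was to size the DA1 glomerulus, but mislabeling one brain in seven would shrink a true sex difference by nearly a third.

The protocerebrum offers much stronger evidence. Its male-enlarged regions are about 40% bigger in males and are visible in raw slices, although they cut across the standard compartments.

I will hide the GFP channel and compare nc82 slices with known-sex references at matching depths. Males have an expanded ring around the mushroom body peduncle, a thicker arch above the central complex, a larger lateral junction where those meet, and a larger pars intercerebralis region at the dorsal midline. DA1 will only support the call.

Good preparations should allow nearly 100% accuracy. That expectation comes from one laboratory, so I will first test myself blind on fresh brains of known sex. Then I will lock my labels, flag stacks with dorsal damage or uneven staining, and fit reporter intensity against sex, feeding and their interaction.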